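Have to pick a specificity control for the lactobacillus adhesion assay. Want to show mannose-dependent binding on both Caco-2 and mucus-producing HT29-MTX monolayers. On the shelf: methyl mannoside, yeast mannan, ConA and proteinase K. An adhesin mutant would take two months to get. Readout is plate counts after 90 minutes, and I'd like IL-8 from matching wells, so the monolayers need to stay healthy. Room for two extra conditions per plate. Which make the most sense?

Use methyl mannoside for one condition and, if you can buy or borrow it, methyl alpha-galactoside for the other. The mannoside competes for the adhesin, while the galactoside shows that any drop isn't just an effect of added sugar or osmolarity. It's a safer negative than methyl glucoside, which some mannose-binding lectins also recognise.

Preincubate washed bacteria with either sugar at 25 mM for 30 minutes, then keep it present for the 90 minutes, since competition is reversible. Use antibiotic-free medium with HEPES to limit acidification. If inhibition is marginal, go to 50 mM for both. Check once, in cell-free wells, that neither sugar changes viable counts over that period.

If you're limited to the shelf, make yeast mannan at about 1 mg/mL the second condition. It's often the stronger competitor, but it can clump bacteria, distorting plate counts, and crude preparations may affect IL-8. I'd skip ConA, which can stimulate or damage the monolayers and agglutinate bacteria. Proteinase K treatment of the bacteria would only tell you that a surface protein is involved.

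Ninety minutes is early for secreted IL-8, so wash the matching wells at that point, add fresh medium and collect at about 6 hours, or at 24 hours with gentamicin to stop overgrowth. On one separate plate, check the sugars alone and include IL-1beta at 1 to 10 ng/mL as a positive control, because many lactobacilli induce very little IL-8.

Express adhesion as a percentage of the inoculum for each line, across three independent runs. A drop with mannoside but not galactoside supports mannose dependence, and a smaller drop on HT29-MTX would be unsurprising because mucus offers other binding sites. Before using any monolayers, mix your strain with baker's yeast on a slide. Agglutination that mannoside prevents is a ten-minute check that your culture is expressing the adhesin.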